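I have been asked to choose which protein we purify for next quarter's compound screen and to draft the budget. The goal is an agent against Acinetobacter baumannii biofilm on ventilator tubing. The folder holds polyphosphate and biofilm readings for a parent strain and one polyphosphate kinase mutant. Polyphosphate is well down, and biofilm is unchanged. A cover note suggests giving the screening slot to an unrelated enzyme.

Before I cost anything, I need to know what this mutant actually excludes. It tells me that one gene contributes to the polyphosphate pool. An inhibitor could hit several related enzymes, and one that barely contributes might control biofilm. This organism has two PPK1s, and the readings look like loss of PPK1B. Losing PPK1A tends to reduce biofilm while leaving polyphosphate near normal. I could easily cancel a useful screen, or purify the wrong protein because it is more active.

So my first job is a protein similarity search of our own genome. Gene names won't do. I'll list the PPK1 copies and PPK2, then map our mutation.

Next I need a mutant of each paralog, with polyphosphate and biofilm read separately. I must tell whoever runs this to keep mutants whose polyphosphate looks normal. If no single mutant changes biofilm, I'll request a combined one to test redundancy. All cultures should be translucent and equally passaged, with fresh and passaged stocks compared.

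Then I want each strain treated with vehicle or gallein. I'll verify inhibition of each purified isoform and use dose-response and growth curves to pick a concentration that leaves growth alone.

I'll analyze biofilm by two-way ANOVA with genotype, treatment and their interaction, then Tukey comparisons. I'm looking for a mutant that sits where the treated parent sits and doesn't drop with gallein. That only counts if the assay could read lower. If a mutant still drops, gallein has another target in it, perhaps the other copy.

Once complementation confirms an isoform, that is the protein we purify, and my recommendation will apply to biofilm only. The PPK1A assignment rests on one strain and other labs' results are mixed, so I'll budget for checking it here first. Tubing tests get their own line. The slot goes elsewhere only once every copy is covered.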